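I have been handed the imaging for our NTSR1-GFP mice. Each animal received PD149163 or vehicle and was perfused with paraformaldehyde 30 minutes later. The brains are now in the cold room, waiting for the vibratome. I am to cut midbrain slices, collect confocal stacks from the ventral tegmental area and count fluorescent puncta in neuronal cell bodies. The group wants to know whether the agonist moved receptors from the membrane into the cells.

Could my preparation itself move the receptors? That is a concern with living slices, where cutting probably releases neurotensin and starts internalization before the first image. For those I would recover the tissue in a reversible antagonist, 1 μM SR48692, and remove it at the microscope.

These brains, however, were fixed before meeting a blade. Fixed neurons cannot internalize anything, so the receptors will stay where they were at perfusion. An antagonist would have nothing to protect, and ordinary sectioning with a comparison against vehicle is right.

1. I will have a colleague code the brains so that I work blind to treatment.
2. I will rinse them in PBS and cut 50 μm coronal sections, choosing matched levels through the ventral tegmental area and shielding them from light.
3. I will process both groups together, counterstain the nuclei and mount everything in the same antifade medium.
4. I will set laser power and gain on a bright section so that nothing saturates, then keep those settings, the pinhole and the z-step constant.
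5. I will select cells by a rule written in advance, requiring an intact cell body that lies wholly within the stack.
6. I will count vesicle-sized cytoplasmic puncta with one threshold and one size range, checking an unused channel to exclude autofluorescent granules.
7. I will average the cells within each mouse, break the code and compare the groups, with the animal as the unit of replication.

Some puncta will be present after vehicle, since cells normally keep a share of their receptors inside. That is the reference level. If the agonist caused internalization, treated mice should have more puncta than that, probably with a fainter membrane outline. I can book the vibratome and start.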